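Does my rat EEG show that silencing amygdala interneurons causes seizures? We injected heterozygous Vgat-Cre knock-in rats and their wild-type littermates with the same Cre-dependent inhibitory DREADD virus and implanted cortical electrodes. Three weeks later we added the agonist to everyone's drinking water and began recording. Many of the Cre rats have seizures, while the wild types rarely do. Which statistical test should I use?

Best answer: Animals with a recombinase inserted at Vgat can be prone to seizures before any neuron is silenced. In a Vgat-FlpO mouse colony, half or more of the heterozygotes may seize after injection and implantation alone, possibly because the insertion weakens inhibition. The evidence is thin and may not extend to rats, so measure it in yours.

Your groups differ in both genotype and silencing, and no test can separate the two. Report the seizures with that limitation, then run this experiment.

1. Randomize Cre-positive littermates to DREADD or reporter virus, with identical surgery.
2. After at least two weeks of recovery, collect a week or more of continuous video-EEG without agonist.
3. Give both groups agonist, recording from the first dose for at least four weeks. Analyze each week separately.
4. Calculate each rat's change from baseline in seizures per day. The effect is the mean DREADD change minus the mean reporter change.

Check that the reporter group stays stable. If the rats were already seizing at baseline, you can claim at most that silencing worsened their epilepsy.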